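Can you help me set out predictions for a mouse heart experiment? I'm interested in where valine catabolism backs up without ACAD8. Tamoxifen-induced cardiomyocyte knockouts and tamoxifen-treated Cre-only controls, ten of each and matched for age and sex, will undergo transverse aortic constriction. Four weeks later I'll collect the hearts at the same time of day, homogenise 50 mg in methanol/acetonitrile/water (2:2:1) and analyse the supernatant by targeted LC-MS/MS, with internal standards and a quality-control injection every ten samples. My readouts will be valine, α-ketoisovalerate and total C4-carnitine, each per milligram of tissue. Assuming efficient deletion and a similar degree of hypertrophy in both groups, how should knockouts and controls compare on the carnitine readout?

ACAD8 oxidises isobutyryl-CoA, which is formed by the irreversible decarboxylation of α-ketoisovalerate. Without it, isobutyryl-CoA should accumulate, and the heart has ample carnitine and acyltransferase activity to convert the excess to isobutyrylcarnitine. That makes the carnitine pool a more direct reporter than either upstream metabolite.

Your total C4 signal also includes n-butyrylcarnitine from fatty acid oxidation, which pressure overload can alter. However, both groups receive constriction and tamoxifen, are collected at the same time and have similar hypertrophy, so there is little reason to expect a large genotype difference in that isomer. It will mainly dilute the effect. As a rough illustration, if isobutyrylcarnitine starts at a quarter of the pool and rises fivefold, the total doubles, and even losing all the n-butyrylcarnitine would not hide the rise.

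Export and overlapping dehydrogenase activity could also limit accumulation. They are unlikely to abolish it, since export rises with the tissue concentration, and inherited ACAD8 deficiency raises C4-carnitine despite those other enzymes.

I would predict higher total C4-carnitine per milligram in knockouts, plausibly by twofold or more, although that size is only a rough estimate. Valine and α-ketoisovalerate should change much less, if at all. Report the result as increased C4-carnitine consistent with isobutyryl-CoA accumulation; you would need to separate the isomers only to quantify isobutyrylcarnitine itself.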